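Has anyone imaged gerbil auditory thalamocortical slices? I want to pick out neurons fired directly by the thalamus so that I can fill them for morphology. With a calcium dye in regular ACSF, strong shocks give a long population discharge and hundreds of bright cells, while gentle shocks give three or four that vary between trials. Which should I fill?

Neither set is dependable. Those discharges are UP states, which can start below the current needed for direct spikes, so gentle shocks lose your targets too. That ordering rests on limited mouse evidence, so test it with an intensity series.

Choose a current that reliably evokes UP states in regular ACSF but none in high-divalent ACSF (about 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). Confirm that the early field potential is preserved, then select cells in that solution. Before filling, look for spike latency under 10 ms and jitter under 1 ms.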